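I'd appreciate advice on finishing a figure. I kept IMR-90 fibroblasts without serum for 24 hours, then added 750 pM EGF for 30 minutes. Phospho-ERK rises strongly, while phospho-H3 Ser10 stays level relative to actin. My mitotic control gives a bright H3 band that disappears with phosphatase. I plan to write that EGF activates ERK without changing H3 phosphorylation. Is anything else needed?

What stands out is that these are starved fibroblasts, where EGF's detectable Ser10 increase falls on tails dimethylated at lysine 9. Many phospho-Ser10 antibodies miss those tails while passing both your controls.

Rerun the lysates with anti-H3K9me2S10ph beside your current antibody. Beforehand, dot unmodified, K9me2, S10ph and doubly modified peptides, and confirm that the new reagent detects only the last. Normalize to actin and give each mark its own fold change over vehicle. Not every lab sees this pattern, so hold your sentence until you have checked both marks.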